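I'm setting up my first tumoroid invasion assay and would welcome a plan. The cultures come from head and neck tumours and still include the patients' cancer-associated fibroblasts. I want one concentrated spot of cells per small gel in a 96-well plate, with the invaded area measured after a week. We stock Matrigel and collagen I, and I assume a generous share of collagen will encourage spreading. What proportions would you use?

Use no collagen at all. With tumour cells and fibroblasts packed into a small gel, extra collagen brings on contraction and breakdown by roughly the fifth day, so you risk having nothing to measure. Nobody has defined a safe dose, which makes simply adding less a gamble.

Matrigel with standard serum medium will only give you small, non-invasive growths, so change what you feed them.

1. Put 30 µL of pure 4 mg/mL Matrigel in each imaging well and leave it two hours to set.
2. Place 5,000 cells on one point of the surface.
3. Feed with one part complete Endothelial Cell Growth Medium 2 to one part DMEM/F12, containing 10% serum, conditioned by cancer-associated fibroblasts.

Expand your cultures in that blend too. On plastic, endothelial medium by itself produces spheroids that lack fibroblasts.

You will get large, invasive tumoroids, and the gel lasts the full seven days. You give up collagen fibres, but your question about invaded area does not require them, so go with Matrigel and the blended medium.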